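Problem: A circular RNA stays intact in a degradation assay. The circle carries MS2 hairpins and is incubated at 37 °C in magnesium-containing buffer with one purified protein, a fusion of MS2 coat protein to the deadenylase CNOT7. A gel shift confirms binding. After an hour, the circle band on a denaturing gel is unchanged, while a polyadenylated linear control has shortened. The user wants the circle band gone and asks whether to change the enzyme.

Switch to an endoribonuclease, such as RNase A, and confirm digestion on the gel beside an untreated sample. Choosing an enzyme by its substrate can mislead when the goal is to silence a circle inside mammalian cells. There, tethered CNOT7 can strongly reduce protein output without any tail to remove, possibly by recruiting other machinery. This reaction contains one purified protein, so there are no partners to recruit and no translation to repress. Only catalysis matters. CNOT7 needs a free 3′ end, and the intact circle is the expected result.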